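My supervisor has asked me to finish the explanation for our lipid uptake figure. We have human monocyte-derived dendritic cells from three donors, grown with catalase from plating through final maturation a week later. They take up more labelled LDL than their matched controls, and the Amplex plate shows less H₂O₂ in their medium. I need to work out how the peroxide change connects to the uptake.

I cannot infer the inside from the medium. Over a week, these cells may increase oxidant production enough to raise their internal signal. Support for that is slim, so I will check by pairing Amplex with CellROX in the same cultures, calculating each donor's treated/control ratio from background-subtracted medians.

Then I will grow both groups with and without MitoQ, titrating from 20 nM for dimmer, healthy cells. If the extra LDL uptake recedes, increased intracellular oxidants are implicated. If MitoQ imitates or amplifies catalase, I will favour oxidant loss.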